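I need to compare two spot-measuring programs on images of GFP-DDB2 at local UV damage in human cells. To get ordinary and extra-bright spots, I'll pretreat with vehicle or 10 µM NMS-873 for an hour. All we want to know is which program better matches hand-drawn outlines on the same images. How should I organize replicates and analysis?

This plan stops a recycling pathway before a stimulus, which can leave the response short of parts. Prior p97 inhibition, like proteasome inhibition, can reduce DDB2's induced ubiquitylation, probably by sequestering ubiquitin, so brighter spots may hold less of it. That isn't seen consistently across labs, and anyone reading brightness as modification should check by blotting.

It could only mislead me, though, if my answer depended on what DDB2 carries. Both programs and the person drawing outlines see identical pixels, whatever the chemistry behind them.

I'll keep the pretreatment as written and collect both conditions on three separate days, with fixed settings that avoid saturation. I'll outline spots before seeing either program's output, then compare missed spots and outline overlap, summarized by day and by brightness.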